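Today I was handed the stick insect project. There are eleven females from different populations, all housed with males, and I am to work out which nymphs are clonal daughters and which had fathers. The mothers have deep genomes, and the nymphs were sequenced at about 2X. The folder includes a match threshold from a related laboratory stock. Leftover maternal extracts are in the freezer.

I don't yet know how well these females match themselves at 2X. A noisy genotype could make fatherless daughters look sired, even with the stock's ploidy, depth and kit. I have no evidence on how common that is in insects, so I'll measure it.

I'll sequence one to three new libraries per extract at 2X, since downsampling misses preparation differences. I'll plot homozygous and heterozygous matches by female and give any low group separate fifth-percentile cutoffs. A brood that fails throughout stays unclassified until I can set it beside its mother's replicates.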